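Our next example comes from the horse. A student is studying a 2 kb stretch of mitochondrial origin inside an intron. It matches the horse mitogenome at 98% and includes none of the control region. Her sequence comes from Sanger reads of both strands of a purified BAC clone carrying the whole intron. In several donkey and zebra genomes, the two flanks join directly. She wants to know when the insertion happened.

When should 98% make us hesitate? It should when the sequence is a consensus built from whole-genome reads. Plentiful mitochondrial reads can apparently overwrite an old insertion there, making it look several times younger, so we would first compare its identity across independent assemblies.

But look at what she sequenced. A purified clone of the nuclear locus supplied every base, and no pool of mitochondrial reads contributed. She can take the identity at face value and get on with dating. The empty sites in donkeys and zebras also point to a recent arrival.

She reconstructs the ancestral mitogenome of living equids and lists the positions in her segment where the modern horse differs from it. The fraction at which her insertion has the horse base is f. Its age is (1 − f) × T, with T the age of that ancestor. If f were three quarters, the insertion would be a quarter as old as the ancestor. She checks that it falls on the horse branch of a mitochondrial tree and gives a range, because such estimates are rough.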